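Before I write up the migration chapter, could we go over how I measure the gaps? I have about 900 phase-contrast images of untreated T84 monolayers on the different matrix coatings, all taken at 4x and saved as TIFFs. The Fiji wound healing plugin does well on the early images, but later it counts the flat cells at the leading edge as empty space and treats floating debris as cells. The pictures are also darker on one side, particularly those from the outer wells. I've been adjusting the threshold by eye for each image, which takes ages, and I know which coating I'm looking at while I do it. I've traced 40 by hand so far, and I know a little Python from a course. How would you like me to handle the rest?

I'd replace the manual thresholds with one fixed, blinded pipeline that detects texture, which copes better with uneven lighting than brightness does. First, use Python to copy the files under random names and save a key.

In scikit-image, divide each image by a heavily blurred copy to remove shading. Apply a local standard deviation filter, starting with a window of 15 to 25 pixels, and threshold it to find smooth areas. Keep the large gap regions and fill small holes to remove debris. Allow several regions, because closing wounds split.

Tune on 20 of your tracings and test on the other 20, making sure they include late images, outer wells and every coating. Retrace them blind if you knew the coating. Agreement within about 5% of the starting gap area is a reasonable target, but above all check that errors don't differ by coating, since some matrices produce flatter cells.

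If those cells are still missed after an afternoon's tuning, train ilastik on 10 to 15 varied images, labelling flat edges as cells and debris over the wound as gap.

Then run all 900, including those already measured, saving outline overlays to review blind. Hand trace failures and record how many there were. Report area closed since time zero, with independent experiments as your replicates.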